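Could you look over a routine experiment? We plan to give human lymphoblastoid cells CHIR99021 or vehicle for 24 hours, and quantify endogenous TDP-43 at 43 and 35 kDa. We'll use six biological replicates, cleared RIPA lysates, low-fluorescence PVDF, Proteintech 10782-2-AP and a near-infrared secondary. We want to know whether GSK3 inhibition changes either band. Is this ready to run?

Membrane glow is what most people would fear with a faint band, but your low-fluorescence PVDF takes care of that.

What catches my eye is that a single binding reagent has to account for both a molecule and its processed product. A probe needn't see related forms equally, and changes in the neglected one go unrecorded. People studying cell-surface sugars meet this with antithrombin, which recognises just a subset of the structures bearing a certain sulfate. Cells can lose all its binding and keep most of that sulfate.

In your case, the neglected form could be the 35 kDa fragment, pushing you towards "no effect". In neuroblastoma cells, this treatment can cut the fragment by more than half with no clear change in full-length protein. Your polyclonal can miss that basal fragment despite its overlapping immunogen, and we don't know why.

So I'd make Abcam ab57105 your starting antibody, at 1:1,000 overnight at 4°C, with an anti-mouse secondary. Other labs have had mixed outcomes, and I can only suspect the problem in your cells, so pilot both antibodies on vehicle lysate. Look for the fragment in an overexposed view, and measure it from unsaturated data. Run the six replicates once you have a band that you could still quantify at well under half strength.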